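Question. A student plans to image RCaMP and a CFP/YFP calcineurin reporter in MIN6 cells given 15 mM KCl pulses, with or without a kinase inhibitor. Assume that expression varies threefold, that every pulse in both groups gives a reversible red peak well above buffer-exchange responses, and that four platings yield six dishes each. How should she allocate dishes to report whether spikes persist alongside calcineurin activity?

Model answer. A treatment that may weaken a signal can push it out of a sensor's reach, making it seem absent. This is probably why RCaMP can stay flat in H89-treated MIN6 cells whose spikes remain visible to the higher-affinity YC-Nano50.

That mistake requires a flat or doubtful trace, however. Here RCaMP resolves every spike in both groups, so it already establishes persistence, and sister dishes with a second indicator are unnecessary.

She should use all the dishes for the planned pairing, assigning three to inhibitor and three to vehicle within each plating. She should normalize each cell to its baseline, treat platings as the replicates, and score spikes directly from RCaMP.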